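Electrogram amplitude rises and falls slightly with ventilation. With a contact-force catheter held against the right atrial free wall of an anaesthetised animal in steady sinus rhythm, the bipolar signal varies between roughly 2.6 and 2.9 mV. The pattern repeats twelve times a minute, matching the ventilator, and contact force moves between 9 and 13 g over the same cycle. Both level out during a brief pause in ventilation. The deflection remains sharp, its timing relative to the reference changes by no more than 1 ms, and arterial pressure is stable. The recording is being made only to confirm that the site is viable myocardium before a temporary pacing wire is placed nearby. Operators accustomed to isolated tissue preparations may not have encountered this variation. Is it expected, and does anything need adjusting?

Yes, this is expected, and nothing needs adjusting. Each breath shifts the heart and alters its filling, slightly changing the catheter's contact and orientation. The variation matches the ventilator and disappears when ventilation pauses, which already confirms the cause.

A sharp 2.6 to 2.9 mV electrogram with stable timing and 9 to 13 g of contact indicates viable myocardium, comfortably above the usual 0.5 mV low-voltage cutoff.

Note the amplitude as about 2.75 mV with respiratory variation and go ahead with the wire. Once it is placed, check sensing and capture over a few breaths as usual, and set the output to two to three times threshold.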